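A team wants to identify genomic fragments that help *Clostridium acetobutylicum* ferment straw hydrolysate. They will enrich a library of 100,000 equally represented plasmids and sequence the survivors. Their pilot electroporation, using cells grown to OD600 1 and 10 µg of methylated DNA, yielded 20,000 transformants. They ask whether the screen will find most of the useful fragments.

Enrichment can only recover plasmids that entered cells. With N independent transformants, each plasmid's chance of being present is 1 − exp(−N/100,000). That is currently 18%, and reaching 95% requires 300,000 transformants.

Since N equals DNA mass times efficiency, raise efficiency first. Harvest at OD600 0.2–0.25, use fivefold more culture to restore cell numbers, and wash twice in cold anaerobic sucrose-phosphate buffer. With 10% DMSO and four hours of recovery, gains can exceed a thousandfold. They are inconsistent across laboratories, and recovery creates siblings, so run a control transformation and sequence the starting pool.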